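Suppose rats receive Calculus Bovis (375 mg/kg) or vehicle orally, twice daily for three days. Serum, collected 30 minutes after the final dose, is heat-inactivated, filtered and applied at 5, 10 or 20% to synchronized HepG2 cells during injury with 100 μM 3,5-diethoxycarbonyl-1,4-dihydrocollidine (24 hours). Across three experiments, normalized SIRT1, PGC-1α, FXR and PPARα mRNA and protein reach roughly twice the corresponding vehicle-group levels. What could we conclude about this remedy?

It helps to trace what actually reaches your cells. Calculus Bovis consists largely of bilirubin, bile acids and mineral salts. Much of the poorly soluble pigment stays in the gut, while absorbed bile acids are partly transformed and largely extracted by the liver. Serum taken at 30 minutes contains early arrivals from the last dose and material recirculating from the previous five. Heating and filtration may remove some labile or aggregated components, but bile acids should survive both, before being diluted five- to twentyfold. These losses mean that you test only part of the remedy, but they would not readily create a twofold increase over identically processed control serum.

The serum also carries the rat's own hormones, lipids and proteins, and these four regulators respond to nutritional signals. Vehicle serum at the same percentage accounts for rat serum itself, gavage and processing. What remains is any change that dosing causes in the animal. A nonspecific change, such as reduced feeding, would need to be large enough to double all four markers after dilution into rich medium. Nothing here suggests that, and absorbed constituents or their metabolites are the more economical explanation, although induced host mediators could contribute.

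You can reasonably conclude that serum from Calculus Bovis-treated rats raises SIRT1, PGC-1α, FXR and PPARα expression about twofold in DDC-exposed HepG2 cells, with mRNA and protein in agreement. That supports the idea that oral dosing produces circulating activity affecting this bile acid and lipid regulatory network. It does not yet identify the active molecule, show that SIRT1 drives the other changes, or demonstrate protection from injury. Those claims would need serum profiling, SIRT1 inhibition or knockdown, and a direct injury readout, respectively.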